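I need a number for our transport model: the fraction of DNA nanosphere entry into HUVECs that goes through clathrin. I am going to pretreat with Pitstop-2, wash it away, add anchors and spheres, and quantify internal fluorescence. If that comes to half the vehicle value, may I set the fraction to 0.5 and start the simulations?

Not yet. In this setup, Pitstop-2 lowers surface signal as well as uptake, for unknown reasons, so 0.5 could overstate the block. Stain surface spheres separately, count nuclei, and compare each signal with vehicle per cell and per cell area. Repeat more gently if cells are lost or shrunken. If healthy cells retain their surface signal, read uptake normally. If they lose some, first try reducing the sphere dose on vehicle cells to match. Base your estimate only on the uptake deficit that remains, and without one, leave the parameter unassigned.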